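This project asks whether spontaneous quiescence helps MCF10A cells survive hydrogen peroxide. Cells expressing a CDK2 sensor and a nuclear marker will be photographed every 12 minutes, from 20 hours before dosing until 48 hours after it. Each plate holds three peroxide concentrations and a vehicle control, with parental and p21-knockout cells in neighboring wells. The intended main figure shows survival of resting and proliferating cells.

**Rationale.** Peroxide may push many proliferating cells into quiescence. If they gain equal protection, a fraction f converting leaves only (1 − f) of the true gap visible between groups labeled at dosing.

**Classification.** Each cell present at dosing will found one lineage, classified from its entire trace as already quiescent, converting or persistently cycling. Conversion will mean daughters holding a cytoplasmic-to-nuclear ratio at or below 0.5 from three hours after anaphase, or a fall below 0.6 without mitosis. Untreated traces will calibrate these cutoffs. Lineages with discordant sisters will be listed separately.

**Outcomes.** A lineage ends when its last member dies. We will report three Kaplan–Meier curves, class shares per dose and the two-group comparison.

**Sensitivity checks.** Because converting requires staying alive, we will reclassify living cells after most conversions and compare subsequent survival, ignoring reporter drops just before death. We will also halve cell weights at each division.

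**Genetic test.** Excess knockout death under peroxide, beyond that in vehicle, would support protection without proving it, since p21 has other roles.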